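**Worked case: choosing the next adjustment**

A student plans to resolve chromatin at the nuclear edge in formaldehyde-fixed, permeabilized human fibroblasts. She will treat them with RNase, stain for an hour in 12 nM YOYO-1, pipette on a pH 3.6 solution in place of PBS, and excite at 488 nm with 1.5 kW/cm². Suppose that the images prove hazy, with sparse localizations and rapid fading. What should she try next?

Her settings all describe the final state of the sample, but the protocol also contains a transition, completed in seconds. A specimen can bear the marks of how it reached a condition, even after fixation. When that happens, tuning the final settings may improve the picture while leaving the object deformed.

Her dye concentration and illumination are already suitable. Haze, few localizations and fast bleaching, however, all accompany sudden acidification. So does a less visible fault: fixed nuclei lose something like 40% of their volume within ten minutes, even in almost pure water, where swelling would seem likelier. Why they do so is not known. If she merely filtered out the background, she might describe a densely packed nuclear rim that owed something to her pipetting.

She should take a new coverslip and reach the same acidity slowly, which both improves the data and greatly lessens the distortion. After staining and washing, she seals it in PBS freshly supplemented with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. The enzyme consumes oxygen and gradually generates acid. A companion preparation should pass below pH 4 at about three hours and settle near 3.7 by five. She records once brightness has dropped to roughly a fifth and separate flashes appear.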